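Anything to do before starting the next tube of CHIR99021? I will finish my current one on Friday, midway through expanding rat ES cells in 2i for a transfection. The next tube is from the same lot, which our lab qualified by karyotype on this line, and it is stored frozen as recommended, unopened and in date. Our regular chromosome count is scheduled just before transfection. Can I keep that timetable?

Yes, you can. The time to stop and test is when CHIR99021 comes from a different source. In rat ES cells, that change can leave half or more of the population aneuploid within a few passages, even though the purity labels match and the colonies look fine. You would then divide one unexposed vial between the products and karyotype both cultures before switching. A new lot from your usual vendor is worth considering for the same test, since it is unsettled whether the trouble follows suppliers or individual lots.

Your next tube, though, is a properly stored aliquot of a lot already qualified on these cells. A side-by-side test would spend a week comparing the material with itself.

Make up the medium at your usual concentration and write the supplier and lot on the karyotype record. Expect some abnormal spreads at the regular count, because roughly a sixth to a third of cells are aneuploid even with good inhibitor. Open the tube on Friday, apply your normal acceptance threshold, and keep your transfection booking.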